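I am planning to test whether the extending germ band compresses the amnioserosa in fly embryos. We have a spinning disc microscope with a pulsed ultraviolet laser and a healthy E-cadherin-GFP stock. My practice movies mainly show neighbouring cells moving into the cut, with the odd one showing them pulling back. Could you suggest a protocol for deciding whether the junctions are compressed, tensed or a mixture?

The usual approach is to aim at a bright junction and read outward movement as tension, but this ignores what lies below. Amnioserosa cells overlap, and their nuclei often reach under junctions. Hitting one is associated with outward movement, so you could report a mixture that does not exist. The first three steps matter most.

1. Add histone-RFP to your stock. Make pilot cuts to see how far damage spreads, and use that distance as your minimum clearance.
2. Immediately before each shot, acquire a stack from the junctions through the nuclei. Pick a site clear of every nucleus, including those of adjacent cells.
3. Image the nuclei afterwards. Have a colleague score hits without knowing the direction of movement, and report hits separately.
4. Run particle image velocimetry on 3 µm projections from one second before and five seconds after firing. Start with 3 µm interrogation and 6 µm search windows, and drop the smallest tenth of vectors.
5. Calculate cos θ = v·(c−p)/(|v||c−p|), where v is the vector at position p and c is the cut. Positive values are inward. Give speeds and the inward fraction for each embryo.
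6. Confirm that uncut tissue barely moves and that a tissue known to be tensed recoils outward over that interval.
7. Cut deliberately over and away from nuclei, then tabulate direction against hits. This checks the association on your rig, which matters because its mechanism and frequency are not established. Consider local tension only if outward cases remain with nuclei spared. Your outward practice movies stay unexplained.
8. Compare straight, curved and tricellular junctions, and look for bulging in live cross sections.

You need that last step because even clean cuts can strip the ablated cells of microtubules within a minute, letting neighbours push into unsupported cells. A five-second displacement also cannot, by itself, exclude leakage or wound contraction.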